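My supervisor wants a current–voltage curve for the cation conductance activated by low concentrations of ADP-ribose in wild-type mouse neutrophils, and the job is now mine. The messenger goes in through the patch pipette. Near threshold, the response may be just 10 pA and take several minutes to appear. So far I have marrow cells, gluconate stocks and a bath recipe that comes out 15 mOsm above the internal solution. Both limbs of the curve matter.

I should record with 100 µM NPPB present throughout. Delivering ADP-ribose means dialyzing, which activates LRRC8A anion channels regardless of those extra milliosmoles. Gluconate enters through them and would inflate my outward limb.

Perforated patch would avoid this but cannot deliver the messenger. I can still use it, with an external stimulus, to check first that NPPB spares my channel. Failing that, I'll try 10–20 µM DCPIB.

Gluconate stays on both sides, with internal ionic strength near 150 mM (½Σcz², where c is concentration and z is charge) and no sugar replacing salt. I'll also test whether my channel tolerates 100 µM free Zn²⁺ for proton block, topping up zinc and calcium for gluconate binding.

Full-length pilots without ADP-ribose should expose any growing, instantaneous outward current lacking tails. Because the case for NPPB in gluconate is only qualitative, I'll end each with a chloride bath, free divalents matched and junction potentials corrected. If outward current climbs, I still have anion conductance to remove.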